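Boil bacterial spores, and the liquid absorbs ultraviolet light, supposedly because of dipicolinic acid. Yet mutants with almost none can read high, since unidentified material absorbs there too. A buffer blank lets a severe defect pass as normal.

Now take gels of silk and tissue matrix, where rising fluorescence tracks crosslinking. The reagents dim the matrix's own glow, possibly by oxidation, so crosslinking reads low or even negative. In both cases, the sample supplies signal that we assign to the target.

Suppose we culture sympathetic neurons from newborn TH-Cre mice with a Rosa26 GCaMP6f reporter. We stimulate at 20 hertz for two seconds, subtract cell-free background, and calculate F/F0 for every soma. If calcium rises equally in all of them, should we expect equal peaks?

We're again treating all the sample's light as the target's, so anything extra distorts the answer. Here the extra is autofluorescence, and it swells the denominator. Weakly labelled neurons could therefore look like weak responders.

In neurons that's only a suspicion. In their relatives, chromaffin cells, TH-Cre labels unevenly despite Rosa26, and the faintest cells give about sevenfold smaller ratios with normal kinetics, probably for this reason. Sox10-Cre is the more uniform option there. So don't trust F/F0 to cancel expression. Plot peaks against baseline brightness, compare half-widths, and stain for GFP. If small peaks belong to dim neurons with normal timing, suspect expression before physiology and keep their amplitudes separate.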